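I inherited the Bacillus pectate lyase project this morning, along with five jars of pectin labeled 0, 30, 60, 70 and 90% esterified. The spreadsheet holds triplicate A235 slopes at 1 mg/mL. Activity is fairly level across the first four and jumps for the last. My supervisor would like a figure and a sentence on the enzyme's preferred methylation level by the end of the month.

The whole conclusion rests on one jar. If that material was fragmented during esterification, I could be looking at a liking for short chains. Size can predict lyase activity better than methylation, although that is a correlation and may not hold for this enzyme.

So I will first run all five on a size-exclusion column against pullulans and calculate number-average molecular weights. I will also check the labels by measuring moles of saponified methanol per mole of galacturonic acid. Five products cannot support a multiple regression, and triplicates do not make them fifteen. I must compare those of similar size, buying others if none match.

The single concentration bothers me too. Methylation can move Km tenfold while barely moving Vmax, so those level rates might just mean saturation. I need three comparably long pectins near 0, 55 and 80% methylation, assayed from 0.01 to 2 mg/mL. Fitting v = Vmax·S/(Km + S) will let me compare Km and Vmax/Km.

My figure will show measured methylation, chain size and assay concentration. I will name a preference only if the matched comparison and the curves agree.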